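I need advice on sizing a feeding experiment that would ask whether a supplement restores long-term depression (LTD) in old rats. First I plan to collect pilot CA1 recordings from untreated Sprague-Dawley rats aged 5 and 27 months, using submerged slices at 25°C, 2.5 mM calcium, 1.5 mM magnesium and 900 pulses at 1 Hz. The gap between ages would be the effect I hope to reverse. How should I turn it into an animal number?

The usual calculation uses the pooled pilot difference, but that gap depends on when you record. LTD takes hours after slicing to develop. Aged slices show half the adult amount or less at 3–5 hours and nearly catch up by 5–7, so pooling shrinks your target, and late recording could mimic rescue. Log each train's start from dissection, match those times across groups, and record and report both windows separately in the pilot and the feeding experiment. Calculate your animal number from the 3–5 hour gap you hope to reverse and its between-rat variability.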